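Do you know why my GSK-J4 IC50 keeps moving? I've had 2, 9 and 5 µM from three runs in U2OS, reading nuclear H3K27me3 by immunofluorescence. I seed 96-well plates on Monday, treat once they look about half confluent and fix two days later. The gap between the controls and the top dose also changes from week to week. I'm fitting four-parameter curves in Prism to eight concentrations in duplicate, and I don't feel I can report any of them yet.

The likeliest cause is variation in cell density and growth. Half confluent is hard to judge consistently, and H3K27me3 is diluted at replication and restored slowly, so growth affects both your baseline and the drug response. Seed a counted number, around 3,000 cells per well, from subconfluent flasks of similar passage. Treat exactly 24 hours later and fix 48 hours after that, checking that the controls still have room to grow.

Next is a poorly defined plateau. GSK-J4 often gives a modest increase and becomes toxic at higher doses, so the fitted midpoint can depend on a few unhealthy wells. Try ten twofold dilutions from 30 µM in triplicate with matched DMSO, avoiding edge wells and excluding doses that cause substantial cell loss by a preset rule.

Staining and compound handling could also contribute. Keep the antibody lot, incubation times and exposure fixed, and normalise background-subtracted intensity to each plate's vehicle wells. GSK-J4 is an ester prodrug that can hydrolyse, so use single-use DMSO aliquots, dilute just before dosing and stick to one serum lot.

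Your existing data should help separate these. Compare DAPI counts in the vehicle wells across runs, as differences would point to density. Then look at Prism's confidence intervals. If they're wide or the curves never level off, your three values may not really differ. Similar counts with complete but shifted curves would implicate the compound.

After three standardised runs, report the geometric mean with its confidence interval, as an EC50 for H3K27me3 accumulation. If toxicity always arrives before a plateau, report the fold increase at a fixed, tolerated dose instead.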